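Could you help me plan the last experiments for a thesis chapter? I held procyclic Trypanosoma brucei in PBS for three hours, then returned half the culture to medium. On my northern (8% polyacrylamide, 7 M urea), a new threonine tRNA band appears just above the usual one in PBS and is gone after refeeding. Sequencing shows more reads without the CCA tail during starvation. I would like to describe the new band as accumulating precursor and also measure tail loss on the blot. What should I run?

The natural first move is to search below the mature band for the tailless RNA and treat anything above it as longer. That would probably make you miss it. Under your gel conditions, this tRNA migrates more slowly after losing its three terminal nucleotides, so your "precursor" is likely the trimmed form. Your reads and refeeding result both fit that interpretation.

1. Identify the band by its end. Deacylate the PBS sample and incubate it with CCA-adding enzyme, CTP and ATP, alongside a mock reaction. If the upper band is tailless, lengthening it will bring it down to the mature position.

2. Reprobe for the leader and trailer. A real precursor should bind at least one of those probes.

3. Compare untreated RNA with the mock reaction. A band due to an attached amino acid would vanish with the mild alkaline deacylation.

If repair confirms what the sequencing and time course suggest, measure tail loss as upper / (upper + lower). Leave out the 3′ half near 37 nucleotides.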